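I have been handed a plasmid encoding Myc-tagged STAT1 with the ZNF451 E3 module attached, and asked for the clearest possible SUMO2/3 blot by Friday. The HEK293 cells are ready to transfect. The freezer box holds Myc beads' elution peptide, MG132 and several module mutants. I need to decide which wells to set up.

My reflex is to add MG132, but that could cost me signal. With proteasomes blocked, SUMO2/3 piles up on other proteins, probably leaving this module short. I'll pull down from untreated cells and divide the SUMO2/3 signal by the Myc signal. The evidence is slim and varies by lab, so one extra well gets the drug to check how STAT1 behaves.

For my inactive control, I need the plasmid with both SUMO-interacting motifs mutated. A single mutant can look dead in a tube and still function in cells.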